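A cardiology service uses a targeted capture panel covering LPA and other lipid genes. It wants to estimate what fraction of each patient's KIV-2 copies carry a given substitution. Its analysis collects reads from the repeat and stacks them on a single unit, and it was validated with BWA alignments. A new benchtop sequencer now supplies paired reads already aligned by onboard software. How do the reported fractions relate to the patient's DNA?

Suppose the repeat yields N reads covering a position, with true variant fraction f. The genome aligner places a share a of variant reads and a share b of ordinary reads inside the extraction region. It also places there M reads from neighboring kringles, of which a share q show the variant base. Stacking these on one unit gives

observed fraction = (aNf + Mq) / (aNf + bN(1 − f) + M).

This recovers f when a equals b and M is zero. With f = 0, intruders making up just 2% of the stack can mimic a 2% variant.

Now notice that a, b, and M are fixed before extraction. Realignment cannot reset them, and validation covers only the values produced by the validated pipeline.

It follows that you must take all raw reads, or name-group the full BAM and convert it to paired FASTQ, then remap genome-wide with the validated aligner, version, options, and reference. Only then extract strictly, keeping multimappers, and realign. The onboard software's effect is unmeasured, so accept its alignments only if a subset processed both ways gives matching calls.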